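Thirty minutes at 35 °C sends the salivary gland nuclei of suitably engineered fly larvae into DNA replication almost together. The standard 37 °C shock triggers the same heat-responsive gene, yet the nuclei start later and straggle, probably because transcription recovers unevenly. A conventional setting can already be stronger than the one that works best, and we ask our plate-reader users to bear that in mind with bookings like this one.

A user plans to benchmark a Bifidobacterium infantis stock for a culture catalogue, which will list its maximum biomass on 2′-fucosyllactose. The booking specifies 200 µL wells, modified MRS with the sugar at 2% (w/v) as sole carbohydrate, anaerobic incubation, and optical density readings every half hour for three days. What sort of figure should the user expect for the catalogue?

Expect one that may be both repeatable and too low. The sugar level, like the heat shock, is a strong stimulus inherited from custom, with no milder one beside it. Where the flies lose synchrony, the culture may lose biomass, and the catalogue would undersell the strain.

The resemblance goes no further than the shape of the response. For unknown reasons, B. infantis yield can decline as 2′-fucosyllactose rises, leaving the 2% figure short by almost half. The evidence comes from a single strain and medium. Nor would a small adjustment like the flies' two degrees necessarily suffice, since the best dose can be a third of the usual one.

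Book enough wells for 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate, plus lactose and no-sugar controls. Use the same inoculum and medium strength throughout. Locate the highest blank-corrected final density, confirm it in a separate run, and enter it in the catalogue with its concentration, beside the 2% value.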